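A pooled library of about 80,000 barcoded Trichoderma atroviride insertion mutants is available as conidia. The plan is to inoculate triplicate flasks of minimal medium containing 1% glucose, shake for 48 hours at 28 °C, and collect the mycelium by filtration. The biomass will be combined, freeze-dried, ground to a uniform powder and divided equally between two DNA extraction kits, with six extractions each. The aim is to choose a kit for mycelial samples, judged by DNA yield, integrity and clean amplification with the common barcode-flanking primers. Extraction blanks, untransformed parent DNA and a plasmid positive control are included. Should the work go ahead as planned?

Eighty thousand mutants won't contribute equally to mycelium grown for 48 hours in minimal glucose medium. Conidia germinate at different times, auxotrophs will drop out, and germlings can clump or fuse, allowing neighbours to complement one another. Those effects would concern me if barcode counts were being used to estimate fitness. Here the outcomes are yield, integrity and amplification from shared primer sites, and a skewed population still provides suitable DNA for all three.

The biomass itself will also vary. Pellet centres can be older and more starved than their edges, and flasks may differ in pigment or polysaccharide content, all of which can affect extraction. If each kit received its own flask or a separate lump of wet mycelium, that could masquerade as a kit difference. Combining everything, freeze-drying it and grinding it to a uniform powder removes that confounding, along with differences in water content. Any ungerminated conidia retained on the filter are likewise shared. The six extractions per kit then measure technical reproducibility, which is the relevant variation for this choice.

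I also wonder whether the test material represents what the kit will later face. Conidia and hyphae have different walls and can lyse differently, but the kit is being chosen for mycelium and tested on mycelium. Grinding may shear some DNA, yet both kits inherit the same starting damage, and a short barcode amplicon is undemanding about fragment length.

As for interpreting the PCR, the blanks reveal contamination, parent DNA reveals products unrelated to the insertion, and the plasmid shows that the primers and reagents work. Poor amplification from one kit's extracts would then count against that kit, which is precisely the information wanted. Each individual barcode is rare, but essentially every mutant genome carries the common flanks, so library complexity doesn't make the template scarce.

The variation that could bias this comparison has been mixed away before the kits see it, and the controls cover the readouts. The work should go ahead as planned.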